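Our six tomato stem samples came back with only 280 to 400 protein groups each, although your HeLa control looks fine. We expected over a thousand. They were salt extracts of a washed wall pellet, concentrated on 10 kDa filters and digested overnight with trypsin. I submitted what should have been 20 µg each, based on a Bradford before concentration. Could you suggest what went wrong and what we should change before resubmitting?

My best bet is that much less than 20 µg reached the digest. Dilute wall proteins can stick to filters or precipitate with pectin during concentration, and phenolics can inflate the initial Bradford reading. The good HeLa run points toward sample preparation. That said, wall salt extracts often yield only several hundred proteins, so a thousand may be optimistic.

The next candidate is carryover of salt, pectin or phenolics, which can impair digestion and ionization. Leftover acidic extraction buffer can also hold the pH too low for trypsin. The third is that a few abundant proteins, such as peroxidases, are masking the rest.

The existing runs and a peptide assay on any leftover digest should separate these. Low peptide recovery and a weak chromatogram indicate losses. Missed cleavages above roughly 25 to 30% suggest poor digestion, while weak signal despite adequate peptide suggests interference. Strong signal concentrated in ten or so proteins indicates masking. We should also confirm that the search used a complete tomato database.

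For the resubmission, include PVPP during homogenization, rinse the filter membrane to recover protein, and quantify after concentration and desalting, checking an aliquot on a gel. Remove any calcium before adding bicarbonate, since they precipitate together. Denature in 8 M urea, reduce and alkylate, because many wall proteins are rich in disulfides. Dilute to 1 M urea, confirm pH 8, and digest with trypsin/Lys-C at 1:50. After C18 cleanup, measure the peptides so we can inject equal amounts. If the extract is brown or viscous, use phenol extraction and methanolic ammonium acetate precipitation instead of the filters. Cleanup may not remove oxidized phenolics bound to protein, so if yours were dark brown, test whether 10 mM TCEP plus 20 mM DTT in the grinding buffer, with the pH readjusted, keeps them paler. DTT alone is weak in acid.

Please send one or two pilot samples before remaking all six. If a clean, properly loaded digest gives similar counts, DIA or high-pH fractionation is the next step for more depth.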